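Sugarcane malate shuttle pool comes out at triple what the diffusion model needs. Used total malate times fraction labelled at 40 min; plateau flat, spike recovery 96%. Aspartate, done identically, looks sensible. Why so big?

My best bet is that your 40 min value includes malate outside the shuttle. Shuttle malate labels in seconds, but other malate probably labels over minutes, so even a flat plateau is an upper bound. Nearly all aspartate is active, which would explain why it looks sensible.

Use aspartate as a clock. Quench replicates at 0, 5, 10 and 20 s, and regress percent unlabelled malate on percent unlabelled aspartate, one point per sample. The active percentage is 100 minus the intercept, the malate left unlabelled when aspartate is fully labelled. This assumes both active pools label at similar rates, and aspartate should be mostly labelled by 2 min. The plateau's overestimate varies and may be small, so compare both estimates in one time course.

You may also be comparing different quantities. A diffusion model usually gives the concentration difference needed between mesophyll and bundle sheath. Your labelled pool includes that difference plus the background in both cells, including their organelles. Check whether the model assumes zero malate in the bundle sheath, and which cell volumes it uses.

Next likeliest is uncorrected natural abundance. About 4.5% of unlabelled malate reads as labelled, which matters with a large vacuolar store and much less for aspartate. Your zero-time samples should come out near zero after correction.

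As a cross-check, divide your pool by the assimilation rate. That time should roughly match the initial rise of labelled malate, and much faster labelling suggests the 40 min value includes slower pools. Without early samples, report your value as an upper bound. Testing the gradient itself needs cell fractionation.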